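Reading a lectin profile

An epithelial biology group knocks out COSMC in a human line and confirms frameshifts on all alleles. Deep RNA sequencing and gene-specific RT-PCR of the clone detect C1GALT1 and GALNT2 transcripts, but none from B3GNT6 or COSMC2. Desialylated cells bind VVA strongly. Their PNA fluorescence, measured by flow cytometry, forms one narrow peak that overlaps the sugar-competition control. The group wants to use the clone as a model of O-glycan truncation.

These results support the conventional interpretation: the knockout has worked, Tn has accumulated, and Core 1 is undetectable by PNA.

More caution is needed when a COSMC knockout expresses COSMC2, or when its expression is unknown. Limited evidence from lectin staining indicates that this homolog can serve as an inefficient chaperone for C1GALT1, leaving some Core 1 despite complete editing. In the present clone, however, two methods find no COSMC2 transcript. An unexpressed gene supplies no chaperone, so this route should not operate, and a second round of editing to remove it is unnecessary.

Routine validation is sufficient. Run parental and edited cells together after neuraminidase treatment, keeping lectin concentrations and detector settings the same. Include no-lectin and sugar-competition samples, and confirm that the parent stains brightly with PNA. Inspect the clone's histogram for a bright minority, which would suggest contaminating unedited cells. The single narrow peak gives no such indication here.

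The group can report the genotype, expression data and both lectin profiles, describe the clone as "Tn-positive, with no Core 1 detected by PNA", and proceed with its experiments.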